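A dark band appears at the same height on two protein blots, made with antibodies from different suppliers. It can still be the wrong protein, probably because both antibodies recognise overlapping regions and stick to the same bystander.

Or take a fragile drug milled with a carrier. Thermal, diffraction and infrared tests can all suggest success although much of the drug is gone, probably through heat and shear. None establishes how much remains intact. In both cases, a single fault gets past every witness.

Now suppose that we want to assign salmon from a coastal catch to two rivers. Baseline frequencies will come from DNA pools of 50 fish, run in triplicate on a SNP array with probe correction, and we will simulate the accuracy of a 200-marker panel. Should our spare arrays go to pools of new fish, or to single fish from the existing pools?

New fish sound independent, as a new supplier does, but they would be measured in the same way. Pooled readings can inflate Fst, probably partly by scoring rare alleles as absent. Old and new pools would agree that the rivers are more distinct than they are, and we would overstate our accuracy.

So choose the single fish, our counterpart to assaying intact drug. Type all the members of some pools, preferably ones not used in calibration, and calculate panel Fst both ways against the same comparison population. Unlike a drug assay, this gives no exact correction, only a target for caution. Change pooled frequencies of 0 and 1 to 0.025 and 0.975, nudge each river's frequencies toward the other's, and simulate once Fst has fallen by at least the gap you measured.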